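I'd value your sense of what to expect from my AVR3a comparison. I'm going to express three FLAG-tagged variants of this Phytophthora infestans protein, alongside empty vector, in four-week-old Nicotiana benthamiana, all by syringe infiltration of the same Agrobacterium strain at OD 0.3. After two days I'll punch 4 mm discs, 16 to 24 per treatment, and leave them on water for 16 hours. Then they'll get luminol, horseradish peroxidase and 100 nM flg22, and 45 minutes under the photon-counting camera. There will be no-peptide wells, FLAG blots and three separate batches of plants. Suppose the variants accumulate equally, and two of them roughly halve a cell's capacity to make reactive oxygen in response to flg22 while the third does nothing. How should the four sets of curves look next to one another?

Let's be a leaf cell. Agrobacterium arrives, and over two days we build up AVR3a. We notice the bacteria, which may alter our responsiveness, but the empty-vector cells meet the same strain at the same dose. We also lack the potato R3a receptor, so AVR3a shouldn't trigger hypersensitive death.

Then we're punched out and floated for 16 hours, while the wound response subsides. Do we still contain effector when flg22 arrives? To erase the difference, most of it would have to disappear overnight. But we're alive, still transcribing the T-DNA, and under three days from infiltration, when transient expression is normally strong.

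Could untransformed neighbours drown us out? If only half the responding cells expressed the effector, the signal would fall by just a quarter. Syringe infiltration at OD 0.3 usually transforms most cells in the patch, so we expect only slight dilution.

We should therefore draw two pairs of curves. Empty vector and the inactive variant overlap, rising within minutes, peaking at roughly 10–20 minutes and declining toward baseline by 45. The two active variants follow similar timing, with peaks and integrated counts about half as large, or slightly above half. No-peptide wells stay near baseline.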